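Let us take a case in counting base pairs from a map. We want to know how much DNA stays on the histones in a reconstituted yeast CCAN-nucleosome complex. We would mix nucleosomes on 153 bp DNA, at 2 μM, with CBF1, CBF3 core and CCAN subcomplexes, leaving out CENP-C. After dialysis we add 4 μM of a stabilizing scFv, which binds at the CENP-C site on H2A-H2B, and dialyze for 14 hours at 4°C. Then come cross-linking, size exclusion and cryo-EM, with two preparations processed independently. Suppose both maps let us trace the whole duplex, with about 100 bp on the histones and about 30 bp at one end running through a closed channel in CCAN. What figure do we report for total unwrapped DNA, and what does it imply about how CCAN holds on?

I start by imagining what this DNA experiences. Its ends repeatedly peel away from the histones and return, as they readily do in a centromeric nucleosome. When CBF1, CBF3 and CCAN arrive, they can capture the exposed duplex, and they have the first dialysis in which to settle. Only then does the scFv appear. Fourteen cold hours allow further equilibration before cross-linking fixes the contacts, and size exclusion and freezing should largely preserve them.

Could the scFv, sitting where CENP-C belongs, create the encircling grip? It would have to expose DNA that was otherwise unavailable or reorganize CCAN into a channel. Yet it binds H2A-H2B, whereas the channel is built from CCAN's own subunits around DNA leaving the core. A fragment that stabilizes nucleosomes should, if anything, favour wrapping. I can imagine it shifting the boundary by a few base pairs or altering occupancy at that histone face, but producing a 30 bp enclosure is unlikely. Cross-linking is similarly much better at preserving such a channel than at building one.

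Next I check whether I might be counting disordered but wrapped DNA as released. Because both maps trace the whole duplex, I can assign its path directly. The 30 bp in the channel is only part of the DNA off the histones, so my subtraction must start from the full construct.

I would report about 53 bp unwrapped, from 153 minus 100, or roughly a third of the DNA. About 30 bp runs through CCAN, and the other roughly 23 bp lies off the histones outside that channel. This implies that CCAN holds on by topologically encircling unwrapped DNA, so that in a continuous chromosome it could not be pulled off sideways without the channel opening. That conclusion describes this CENP-C-free reconstitution, and the maps do not measure the strength of the grip.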